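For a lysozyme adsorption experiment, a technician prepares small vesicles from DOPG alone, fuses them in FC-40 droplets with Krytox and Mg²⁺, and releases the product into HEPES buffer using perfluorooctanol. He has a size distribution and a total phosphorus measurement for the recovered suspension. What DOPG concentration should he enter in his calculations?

Most people would multiply measured phospholipid by the recipe's DOPG fraction, and here that works. If lipid i starts at fraction xᵢ and has retention rᵢ, its recovered share is xᵢrᵢ/Σ(xⱼrⱼ). In blends, droplet fusion and release enrich DOPG because DOPC and rhodamine-PE are kept only about a third as well, so the recipe needs adjusting. With DOPG as the sole phospholipid, however, the expression becomes r/r = 1, whatever the losses. Each DOPG molecule contains one phosphorus atom, so he should enter the measured molar phosphorus concentration unchanged.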